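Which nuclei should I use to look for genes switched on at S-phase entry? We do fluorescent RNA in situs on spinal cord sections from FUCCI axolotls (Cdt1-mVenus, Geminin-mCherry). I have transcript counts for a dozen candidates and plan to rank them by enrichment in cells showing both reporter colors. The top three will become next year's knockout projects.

Best answer: Your ranking could favor mitotic genes, because axolotl FUCCI shows both colors at G2/M as well as G1/S. Label fresh animals with EdU until fixation, for longer than G2 plus M (about 9 hours) but not so long that labeled daughters reach G1/S. A brief pulse leaves both groups largely negative. Exclude mitoses, then rank genes using only EdU-negative double-positive cells, which are G1/S. The EdU-positive ones are G2/M. Evidence across labs is mixed, so confirm the two windows in your line by live imaging.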